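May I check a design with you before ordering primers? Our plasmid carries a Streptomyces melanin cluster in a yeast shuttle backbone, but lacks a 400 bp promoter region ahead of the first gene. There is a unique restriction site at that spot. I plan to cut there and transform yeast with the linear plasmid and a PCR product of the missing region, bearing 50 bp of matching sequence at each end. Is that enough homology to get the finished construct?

Yes, order the primers as designed. Short homology becomes a problem when certain Streptomyces clusters have to be captured out of a genomic digest. There, 50 bp hooks can give no clones, and the answer is to flank a complete promoter–URA3 cassette with 1 kb arms and select on 5-FOA.

Your cluster is already on the plasmid. You are repairing one cut with a small, purified fragment supplied in abundance, and yeast does that routinely with 50 bp overlaps. Long arms and a cassette would add construction work that this repair does not need.

Make sure the two tails match the sequences on either side of the cut, with the promoter facing the gene. Digest the plasmid completely, transform it together with the PCR product, and select for its existing yeast marker. Screen colonies by PCR across the insertion point to distinguish repaired plasmids from uncut or rejoined ones. Then sequence the new region and both junctions, and use a confirmed clone for your melanin work.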